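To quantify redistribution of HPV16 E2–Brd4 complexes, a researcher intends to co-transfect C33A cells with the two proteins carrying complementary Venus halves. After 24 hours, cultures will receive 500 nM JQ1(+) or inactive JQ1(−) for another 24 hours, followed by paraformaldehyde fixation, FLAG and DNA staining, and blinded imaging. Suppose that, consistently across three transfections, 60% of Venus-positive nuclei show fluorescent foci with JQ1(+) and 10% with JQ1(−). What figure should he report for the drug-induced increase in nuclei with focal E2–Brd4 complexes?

The subtraction is simple, so I want to check whether the foci represent what he is counting. Could they be non-specific aggregates of the split-Venus fusions? Overexpressed fusions can clump, but both arms have the same constructs, expression time and fixation, and JQ1(−) matches the active compound's general chemistry. Background clumping is therefore already included in the 10%. To explain the rise to 60%, aggregation would have to depend specifically on bromodomain inhibition. Brd4 released from acetylated chromatin may well coalesce, but that is itself the redistribution being measured. Misfolded fragments alone would also be dark, since fluorescence requires a properly folded Venus containing one half from each partner. The images cannot tell me whether the foci are functional, but his count does not require that.

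I also wonder about the near irreversibility of Venus assembly, since many complexes will have formed before the drug arrives. That would be serious if he were testing whether JQ1 separates E2 from Brd4. However, JQ1 occupies the bromodomains, whereas E2 binds mainly to the Brd4 C-terminus, and he is asking where the complexes go. A pair locked together by Venus can still leave chromatin and relocate, so the lock does not hide this response. It only means that the figure describes tagged, stabilised complexes, and untagged proteins might not respond to the same extent.

I would report an increase of 50 percentage points in the proportion of Venus-positive nuclei with focal E2–Brd4 complementation signal, from 10% with JQ1(−) to 60% with JQ1(+), after 24 hours at 500 nM. That is a sixfold proportion, and he should give it with the spread across the three transfections.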